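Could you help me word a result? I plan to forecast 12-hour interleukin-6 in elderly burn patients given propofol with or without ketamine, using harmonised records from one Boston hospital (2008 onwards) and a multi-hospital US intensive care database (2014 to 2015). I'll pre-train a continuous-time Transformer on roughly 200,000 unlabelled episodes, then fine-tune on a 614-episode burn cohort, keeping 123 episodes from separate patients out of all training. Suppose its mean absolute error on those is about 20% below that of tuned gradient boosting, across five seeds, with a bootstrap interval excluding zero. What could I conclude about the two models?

Holding out whole patients tests both models on new people from the same sources, while the seeds and a patient-level bootstrap address training and sampling noise. Either model could exploit local recording habits, but that would matter for a claim about other hospitals or years. Your comparison stays within these records, so it stands.

You could write: "On 123 held-out episodes from elderly burn patients in these databases, the pre-trained Transformer forecast 12-hour interleukin-6 more accurately than tuned gradient boosting, with about 20% lower mean absolute error across five seeds (bootstrap interval for the difference, X to Y)." Keep "pre-trained" in the sentence, since the advantage belongs to the architecture and pre-training together.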